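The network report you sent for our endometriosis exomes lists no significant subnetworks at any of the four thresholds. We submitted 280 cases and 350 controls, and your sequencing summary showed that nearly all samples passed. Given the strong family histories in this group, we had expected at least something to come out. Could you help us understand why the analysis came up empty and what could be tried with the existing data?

The likeliest reason is limited power. With 280 cases, most genes have too few rare-variant carriers to give the network a signal. Familial endometriosis can also reflect common noncoding variants, which exomes largely miss.

We would start with the gene-level QQ plot and carrier counts:

- If the plot is flat or deflated with few carriers, try SKAT-O on damaging variants below 1% frequency, then test predefined pathways.
- If it is inflated, correct ancestry, batch and relatedness effects before rerunning.
- If strong genes appear, check that they mapped to the network, and try a second network.

We would also check our input list, since strict cutoffs drop real genes and long lists add noise. For HotNet2, we would try scoring only genes with a false discovery rate below 0.5, or the top 20 if fewer pass.

Please send any pedigrees and staging, so we can examine familial or stage III/IV cases and variant sharing among sequenced relatives. If nothing emerges, meta-analysis with another cohort is the best next step.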